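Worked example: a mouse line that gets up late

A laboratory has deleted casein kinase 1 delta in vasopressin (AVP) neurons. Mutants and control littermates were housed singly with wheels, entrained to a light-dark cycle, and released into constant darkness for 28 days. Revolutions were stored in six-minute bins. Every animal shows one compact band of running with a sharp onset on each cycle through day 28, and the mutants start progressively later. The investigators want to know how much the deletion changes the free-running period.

Before taking a period from wheel data, consider whether the rhythm is fragile. Mice lacking Bmal1 in AVP neurons usually keep a weak rhythm under motion sensors, yet most lose their running rhythm after about 10–20 days in darkness. A whole-record analysis can pass such an animal on its early cycles alone. Laboratories differ on that loss, so check the end of your own actograms.

Here every animal still has a compact band and a sharp onset on day 28. These rhythms are robust, and the ordinary whole-record analysis is appropriate.

1. Choose the same interval for all mice, such as days 3–28, omitting the first cycles after release.
2. For each candidate period from 20 to 28 hours, fold the record into K complete cycles of P bins, giving N = KP values.
3. Calculate the chi-square periodogram statistic, Qp = KN × Σ(Mh − M)² / Σ(Xi − M)². Here Mh is the mean at each of the P positions in the cycle, M is the overall mean, and Xi is each individual count.
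4. Compare Qp with the chi-square threshold for P − 1 degrees of freedom, using one preset significance level throughout. Take the peak standing highest above that line as the animal's period.
5. Confirm the estimate by fitting a line through the daily onsets. The period is 24 hours plus the average daily delay.
6. Compare genotypes using one value per mouse, and report the difference in means with its 95% confidence interval, the assay and the days analyzed.

There is no need for a second cohort without wheels to answer this question. The persistence of a weak rhythm can depend heavily on the assay and scoring window, but period changes in robustly rhythmic mutants generally agree between wheels and motion sensors.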